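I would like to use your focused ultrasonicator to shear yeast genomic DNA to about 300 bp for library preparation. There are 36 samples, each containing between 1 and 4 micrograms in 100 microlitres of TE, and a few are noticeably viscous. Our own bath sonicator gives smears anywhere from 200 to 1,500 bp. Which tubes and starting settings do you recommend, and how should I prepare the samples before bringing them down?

Assuming a Covaris S220 or E220, use 130 µl AFA microTUBEs, starting at 140 W peak incident power, 10% duty factor and 200 cycles per burst for 80 seconds, with the bath at about 7°C. Confirm the model before buying tubes, because holders and settings differ.

- Homogenise the viscous samples first. They probably contain very long or incompletely dissolved DNA, so warm them to 50°C for 20 minutes and pipette thoroughly. Repurify any that stay stringy or cloudy.
- Treat with RNase if you have not already, spin out debris and quantify by Qubit, since RNA inflates absorbance readings.
- Bring every sample to 130 µl with TE, because an air gap makes shearing inconsistent. Your amounts are all suitable, although equal inputs simplify library preparation.
- Bring the samples on ice, with spare DNA and about 40 microTUBEs.

Run spare DNA for 60, 80 and 100 seconds and check it on a TapeStation or Bioanalyzer before committing the set. Expect a peak near 300 bp, with most fragments between roughly 150 and 600 bp. Samples that remain long can have another 15 to 20 seconds.

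Allow about three hours, including cooling, degassing and the pilot. Load slowly through the septum and check each tube for bubbles.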